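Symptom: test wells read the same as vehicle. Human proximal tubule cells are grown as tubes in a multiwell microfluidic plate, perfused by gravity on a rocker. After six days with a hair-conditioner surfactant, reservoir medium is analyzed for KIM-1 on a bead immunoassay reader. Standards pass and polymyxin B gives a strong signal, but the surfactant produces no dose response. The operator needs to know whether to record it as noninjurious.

Count dead cells in the tubes themselves, at every dose and in both controls. Your reader may be working perfectly. Cells must express and shed KIM-1 for it to reach the reservoir, and the signal can remain at baseline tenfold above a concentration that causes death. A polymyxin B response cannot vouch for the surfactant.

1. Load 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342. Pumped chips take 5 μL/min for 20 minutes, followed by 10 minutes at 37 °C. On a rocker, verify that dye reaches the whole tube. Score three or more random regions per tube as 100 × (nuclei − dead cells) / nuclei to get percent viability. Each independent chip on the plate is one replicate, and their variability sets group size.

2. Establish delivery. Analyze dosing medium, spent medium and lysates for parent and metabolites by LC–MS/MS. Missing parent may be on the plastic or inside cells. A cell-free chip estimates device losses, and metabolites demonstrate uptake.

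3. Keep the full perfused exposure. A two-day monolayer test changes both duration and format and can make an injurious dose look harmless.

4. Sequence RNA from parallel tubes to look for sublethal effects. Follow altered pathways with functional tests, such as adhesion, cell cycle or sterol assays. Monolayer confirmation is indirect, and a proposed cause of death is doubtful unless it tracks toxicity across related surfactants.

5. Record excess death as injury that the marker missed. Record no detectable injury only when direct measures are negative and delivery is confirmed, ideally in several donors. With bead data alone, enter "KIM-1 release did not increase at nominal concentrations, and injury is undetermined."

This mismatch rests on sparse evidence, so a flat curve does not itself imply toxicity. Damage in the plate also does not establish harm in people.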